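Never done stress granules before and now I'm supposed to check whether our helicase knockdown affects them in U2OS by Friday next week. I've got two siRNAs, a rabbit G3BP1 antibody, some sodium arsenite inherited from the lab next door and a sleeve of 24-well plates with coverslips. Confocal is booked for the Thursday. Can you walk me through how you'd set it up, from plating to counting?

I'd compare both siRNAs with a non-targeting control, each with and without arsenite, on duplicate coverslips. This week, test the arsenite and antibody on spare cells, since 0.5 mM for 45 minutes should give granules in nearly all of them.

1. On Friday, plate cells to reach about 40% confluence by Monday, or reverse transfect 25,000 per well on Monday. Include extra wells for a blot.
2. On Monday, transfect with 10 to 20 nM siRNA and 1 µL RNAiMAX per well.
3. On Wednesday, treat with 0.5 mM arsenite for 45 minutes. Add a 0.1 mM set, because the full dose can hide modest effects. Collect arsenite as toxic waste, and lyse the blot wells.
4. Fix in 4% PFA for 15 minutes, permeabilise in 0.2% Triton for 10, and block in 3% BSA for 30.
5. Stain with G3BP1 (try 1:500) for an hour, then fluorescent anti-rabbit and DAPI for an hour, washing after each. Mount overnight.
6. On Thursday, image at least 100 cells per coverslip with identical settings, choosing fields by DAPI.
7. Score blind for the percentage of cells with three or more granules, then granules per cell.

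Believe an effect if both siRNAs agree and the blot confirms knockdown, but call it preliminary until you have three independent runs.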